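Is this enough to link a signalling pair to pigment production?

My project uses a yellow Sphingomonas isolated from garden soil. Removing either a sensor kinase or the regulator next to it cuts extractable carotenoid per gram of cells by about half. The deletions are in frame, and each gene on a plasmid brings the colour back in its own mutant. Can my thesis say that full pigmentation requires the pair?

Not yet, because cells missing the whole pair could be fully yellow. Either protein, deprived of its partner, might signal inappropriately and suppress pigment. Your plasmids would cure that just as well as they would cure a lost function.

Remove both genes cleanly, then extract pigment from all four strains in one run. If the double mutant is pale and regains colour with both genes, make your claim. If its confidence interval rules out a meaningful drop from wild type, the pair is unnecessary in that medium. Meanwhile, write only that losing either gene reduces pigmentation.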